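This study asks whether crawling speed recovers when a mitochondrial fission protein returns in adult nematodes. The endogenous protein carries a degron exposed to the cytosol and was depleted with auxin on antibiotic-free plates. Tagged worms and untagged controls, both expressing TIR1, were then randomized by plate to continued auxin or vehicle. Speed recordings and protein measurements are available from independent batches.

Withdrawal can mislead when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively harm deficient animals. That calls for transgenic restoration under continued drug, although evidence is inconsistent and users should check sensitivity in independently depleted animals. These worms received auxin and no antibiotic, so the standard analysis applies.

We will model mean speed per plate using strain, withdrawal, their interaction and batch. We will report the interaction with its 95% confidence interval, and interpret greater improvement in tagged worms, accompanied by returning protein, as rescue.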